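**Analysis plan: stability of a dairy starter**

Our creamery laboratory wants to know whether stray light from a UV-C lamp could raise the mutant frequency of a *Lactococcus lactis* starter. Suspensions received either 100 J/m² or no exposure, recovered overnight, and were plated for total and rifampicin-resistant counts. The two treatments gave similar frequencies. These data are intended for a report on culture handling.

We will withhold a negative conclusion until gentler exposures are tested, because extensive killing can mask mutagenesis and recovery hides the losses. Matched suspensions from independent cultures will receive 0, 2, 5, 10, 20 or 100 J/m². We will count survivors immediately, regrow without light, and express each median mutant frequency relative to the zero-dose median. Evidence for this masking comes from a few pseudomonads, so our own survival curve will determine whether the range needs shifting. The report will say "not detected" only if the series is negative and includes low doses with good survival.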